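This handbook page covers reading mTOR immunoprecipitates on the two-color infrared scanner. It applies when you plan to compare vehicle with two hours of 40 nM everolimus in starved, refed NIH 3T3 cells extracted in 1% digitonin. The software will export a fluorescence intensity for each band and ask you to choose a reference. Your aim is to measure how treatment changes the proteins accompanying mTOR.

Choose precipitated mTOR as the reference, and enter both Raptor and Rictor as targets.

1. Load IPs and inputs from starved, refed vehicle and refed drug cells. Refeeding raises Rictor recovery, so the starved lane helps separate a prevented increase from a drop below baseline.
2. Detect mTOR in one channel and the partner in the other, avoiding saturation. This gives each measurement a reference in its own lane.
3. Subtract background and compute (partner / mTOR) for the drug IP ÷ (partner / mTOR) for the refed vehicle IP. This corrects for unequal capture.
4. Never scale lanes to Rictor. Everolimus reduces both partners in these precipitates, whichever imager reads them, so that setting would mask Raptor loss.
5. Investigate capture and extraction when mTOR and its partners dim proportionally. Dim Rictor beside strong mTOR is expected with drug and needs no repeat.
6. Scan the inputs for phospho-S6 and phospho-AKT S473, because partner recovery does not measure kinase output. This treatment suppresses the former and spares the latter.
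7. Enter lower Rictor with preserved phospho-AKT in your notebook as reduced recoverable association, and take the signaling conclusion from step 6.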